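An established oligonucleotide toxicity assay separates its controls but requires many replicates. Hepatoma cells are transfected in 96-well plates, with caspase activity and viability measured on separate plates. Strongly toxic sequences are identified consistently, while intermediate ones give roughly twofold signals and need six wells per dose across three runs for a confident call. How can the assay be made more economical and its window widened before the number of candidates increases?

I would measure viability and caspase in the same well, then optimize timing, medium and delivery before miniaturizing. Use a benign, a strongly toxic and two intermediate sequences, and judge each change by how well the intermediates separate from the benign control.

1. Multiplex the readouts. Read a fluorescent live-cell protease assay such as CellTiter-Fluor, then add Caspase-Glo 3/7. This halves the plates and helps correct for cell number. Keep the raw values too, because ratios mislead when most cells have died.

2. Find the caspase peak. Compare 8, 16, 24 and 48 hours, since intermediate sequences may peak later than the strong control.

3. Try glucose-free DMEM with 10 mM galactose and 10% FBS. Glucose lets hepatoma cells survive mitochondrial injury on glycolysis, which can mute LNA gapmer toxicity. The gain is uncertain for your sequences and with lipid, so also try calcium-enhanced uptake in this medium (9 mM added CaCl₂, up to 2 µM oligonucleotide, two to five days). Normalize to oligo-free wells in matching medium, and check that untreated and benign wells stay healthy.

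4. Retune delivery. Cross three lipid amounts with roughly 5,000, 10,000 and 15,000 cells per well, testing 10, 30 and 100 nM oligonucleotide. If mock transfection raises caspase above untreated cells, reduce the lipid or change the medium after four to six hours. If a reference oligonucleotide gives poor knockdown, improve uptake first.

5. Tackle the main source of noise in your existing data. Scatter within plates calls for reverse transfection from master mixes, buffer-filled edge wells and 20 minutes of settling before incubation. Scatter between runs calls for one frozen cell bank and normalization to an intermediate reference on every plate.

6. Move to 384-well plates. About a quarter of the cells in 25 µL cuts reagent use fourfold, provided you can dispense accurately. Half-area 96-well plates are easier by hand.

7. Screen in tiers. Run four doses in triplicate twice, score the area under the dose-response curve, and reserve a third run for borderline candidates. Subsampling your old data will show whether this preserves the calls, at no bench cost.

If the window stays near twofold, try mouse 3T3 or Hepa1-6 cells, or electroporation if lipid background is the limit. Before switching medium, cells or delivery, rerun 10 to 20 sequences with known in vivo outcomes to check that the tolerated ones remain negative.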